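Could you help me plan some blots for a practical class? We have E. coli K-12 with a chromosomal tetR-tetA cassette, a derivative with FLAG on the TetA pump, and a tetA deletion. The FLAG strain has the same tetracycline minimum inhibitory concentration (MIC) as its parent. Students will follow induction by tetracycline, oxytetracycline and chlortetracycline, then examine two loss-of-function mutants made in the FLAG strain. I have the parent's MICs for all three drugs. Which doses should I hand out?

You need one more set of plates before choosing. The tetracycline match cannot vouch for the other two, because a tag that is harmless with one drug can cost as much as eightfold with a close relative. A quarter of the parent's MIC would then stop growth.

First, run parent, FLAG strain and deletion together against all three compounds. For the FLAG strain, use twofold dilutions from the deletion's MIC up to double the parent's.

Next, work out parent MIC/FLAG MIC as the tag's cost and FLAG MIC/deletion MIC as the surviving protection. Believe a one-well difference only if it repeats. A weakened strain will serve the class provided it clearly outperforms the deletion on each drug. If it comes close to the deletion, move or change the tag.

Then pilot a dose series below each of the FLAG strain's MICs, recording growth and blotting. Hand out doses that induce well with little inhibition.

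Finally, give students the FLAG strain as the control for both mutants, so they do not blame a mutation for the tag's effect.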